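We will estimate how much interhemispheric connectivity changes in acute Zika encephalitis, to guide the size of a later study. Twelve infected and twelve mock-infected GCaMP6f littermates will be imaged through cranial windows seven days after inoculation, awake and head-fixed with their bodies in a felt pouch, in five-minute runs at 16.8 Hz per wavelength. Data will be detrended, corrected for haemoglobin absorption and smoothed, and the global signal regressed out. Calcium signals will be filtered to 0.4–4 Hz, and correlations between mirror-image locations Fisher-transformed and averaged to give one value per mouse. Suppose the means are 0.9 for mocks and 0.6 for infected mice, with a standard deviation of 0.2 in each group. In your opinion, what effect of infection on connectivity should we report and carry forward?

Report that infection lowers mean interhemispheric connectivity by 0.3 Fisher z units, with a 95% confidence interval of roughly 0.13 to 0.47. This is a standardised difference of about 1.5, and corresponds to correlations falling from about 0.72 to 0.54.

The mouse is correctly treated as the unit of analysis. With twelve per group and a standard deviation of 0.2, the standard error of the difference is about 0.08, giving t of about 3.7 on 22 degrees of freedom.

Sick mice may move less than mocks, so it is reasonable to ask whether motion artefacts could produce the gap. They would have to supply a substantial share of the signal remaining after processing. Here, head fixation and the pouch limit displacement, smoothing reduces sensitivity to small shifts, and haemoglobin correction and global signal regression remove much of the shared intensity fluctuation. GCaMP6f also gives a strong neural signal in this band. Residual motion is therefore unlikely to explain a difference this large, and I would not adjust the estimate for it.

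Carry forward 0.3 as the best estimate, with a standard deviation of 0.2. That implies about nine mice per group for 80% power at a two-sided 5% level. Given the width of the interval, a sensible margin is to plan for a difference of 0.2, which needs about seventeen per group.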